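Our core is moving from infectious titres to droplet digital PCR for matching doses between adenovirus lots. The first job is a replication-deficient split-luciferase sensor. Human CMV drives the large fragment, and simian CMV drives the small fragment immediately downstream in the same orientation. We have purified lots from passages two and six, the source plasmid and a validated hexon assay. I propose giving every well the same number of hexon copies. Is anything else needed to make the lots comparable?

Equal hexon counts may hide very unequal amounts of sensor. The two CMV promoters can recombine despite being just 61% or so identical, removing the large-fragment gene from almost all genomes in as few as three passages. Hexon survives, so the instrument counts those genomes as readily as complete ones.

Add an assay within the large-fragment gene, and run both assays on each lot and on linearised plasmid. Calculate R = (large fragment/hexon in the lot) ÷ (large fragment/hexon in the plasmid). Hexon copies multiplied by R give the maximum number of intact genomes. A small-fragment assay would miss the loss, because that gene remains behind a hybrid promoter.

Confirm the structure by digesting viral and plasmid DNA side by side, looking for a depleted large-fragment gene band and a new junction band. Too little is known to predict retention from passage number, so measure every lot.

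If R is well below one, have the owner rebuild with CMV and an unrelated promoter such as EF1α, with different polyadenylation signals, and then test again.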